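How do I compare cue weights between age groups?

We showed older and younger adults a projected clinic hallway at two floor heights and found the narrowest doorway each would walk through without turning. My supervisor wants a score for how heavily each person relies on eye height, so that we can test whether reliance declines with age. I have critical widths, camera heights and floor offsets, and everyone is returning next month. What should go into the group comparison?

Best answer: The standard score is the proportional change in critical width divided by the proportional change in camera height above the floor, but that denominator may not be what anyone experienced. Perceived eye level can sit far from the vanishing point and follow the floor upward, absorbing perhaps a quarter to a half of the rise. If that differs with age, it will masquerade as different reliance.

At the return visit, recreate the posture and viewing geometry and fix the doorway at 90 cm. Ask everyone to slide a thin horizontal line to their eye level eight times per hallway, four from each screen edge, top and bottom. Shuffle the scenes and add a blank screen to check general bias.

For each person and floor, compute H = hD/d, where h is the mean line's on-screen height above that doorway's base, D is simulated doorway distance and d is screen distance. With critical width A, your score is (ΔA/A)/(ΔH/H), using baseline values as divisors. One means full scaling.

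Compare ages on both scores, and report both width-to-height ratios. Subjective scaling is still a hypothesis, so say whether your conclusion depends on the denominator.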